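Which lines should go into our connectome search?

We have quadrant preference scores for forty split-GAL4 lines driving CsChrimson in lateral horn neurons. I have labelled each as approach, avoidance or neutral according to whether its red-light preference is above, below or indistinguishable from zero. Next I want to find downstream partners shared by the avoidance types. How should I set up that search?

Best answer: Rebuild the labels first, because your neutral set may contain avoidance neurons. Empty split-GAL4 flies carrying the effector can be attracted to red light, so a line scoring zero may be cancelling that attraction.

Cross the empty split driver to your CsChrimson stock and run the offspring interleaved with your lines under identical conditions. Conventional empty GAL4 cannot substitute, since it may lack the attraction. The offset's size isn't established across labs, so measure yours. Relabel using mean line score minus mean control score, correcting for multiple comparisons, then trace partners of the reliably negative types.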